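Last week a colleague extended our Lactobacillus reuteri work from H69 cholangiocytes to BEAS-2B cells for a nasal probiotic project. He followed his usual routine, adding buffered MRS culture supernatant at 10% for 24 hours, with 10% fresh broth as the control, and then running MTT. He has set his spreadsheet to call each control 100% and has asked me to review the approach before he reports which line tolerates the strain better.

I would not report this comparison yet. Calling the control 100% hides whatever the broth did. BEAS-2B can lose half its MTT signal in a day at only 3% or so of MRS, about a tenth of the corresponding H69 dose. His bronchial controls are probably so damaged that the supernatant could appear harmless, toxic or protective by chance. No normalisation recovers that information.

He should first recalculate everything, including broth wells, as 100 × (treated − blank)/(untreated − blank), repeating the plate if he omitted untreated cells. Then he should test pH-matched broth and supernatant side by side on both lines, using seven doubling dilutions from 4% to 0.0625%, plus higher doses for H69. The tolerance figures are not widely replicated, so he needs his own curves.

The comparison belongs where broth leaves both lines at least about 90% viable, quite possibly below 1%. There he can divide supernatant viability by broth viability, showing both curves alongside. The 10% wells should remain only as a link to his earlier work.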